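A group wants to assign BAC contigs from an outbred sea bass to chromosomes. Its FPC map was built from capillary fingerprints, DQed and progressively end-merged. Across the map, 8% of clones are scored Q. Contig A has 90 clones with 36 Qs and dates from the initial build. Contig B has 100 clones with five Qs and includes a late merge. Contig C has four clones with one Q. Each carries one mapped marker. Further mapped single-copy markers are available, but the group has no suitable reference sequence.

Question 1. Which contig most needs checking before it inherits its marker's chromosome?

Answer. Contig A does. Dividing questionable (Q) clones by total clones gives 40% for A, 5% for B and 25% for C. Inspection should start above roughly 20%, or twice the map average, although C is discounted because it is tiny and has only one Q.

B's late merge makes it the tempting choice. However, false joins with extensive band sharing can arise in the original assembly. The DQer simply retries at higher stringency, so it can leave both the join and its Q clones behind. Placing A by one marker could send dozens of clones to the wrong chromosome.

Question 2. What should the group test, and how should it read the results?

Answer. It should rank the whole map by Q fraction and add any contigs with conflicting linkage groups, taking those with both signs first. Some effort should go to random low-Q contigs and late merges such as B. It should then test mapped single-copy markers on several clones from each part of every candidate.

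A chimera is confirmed by at least two clones from one chromosome and at least two from another. Distant clusters within a linkage group also need examining. One dissenting clone should be removed or have its marker assignment corrected, with the contig kept. Neither allelic clones from one locus nor a high Q fraction alone justify a split.

Question 3. Suppose A anchors to two chromosomes but remains whole at 1e-60. How should the assignments be completed?

Answer. The stricter rebuild was worth trying, but such joins usually withstand it. The group should cut A manually between the anchored groups, confirm that each piece maps to one region, and assign the pieces separately.

Before placing untested contigs, it should compare confirmation rates in its high-Q and random samples, then revise the threshold or extend testing as needed. Evidence for the threshold is sparse, and it has not worked equally well in all laboratories.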